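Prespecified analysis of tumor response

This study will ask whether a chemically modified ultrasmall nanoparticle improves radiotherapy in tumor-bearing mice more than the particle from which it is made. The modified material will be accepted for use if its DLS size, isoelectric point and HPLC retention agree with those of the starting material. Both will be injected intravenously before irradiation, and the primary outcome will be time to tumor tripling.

Each formulation's irradiation time will come from its own kinetics, because metal-exchanged polysiloxane particles can meet these criteria yet persist much longer in mouse blood and tumor.

After equal mass doses, blood, tumor and major organs will be sampled at 1, 4 and 24 hours and 7 days for ICP-MS, with three mice per formulation per time and uninjected controls. A rapidly lost formulation will be irradiated at its tumor peak, provisionally 30 minutes. A retained formulation will be irradiated after blood clearance while tumor metal remains high, provisionally at 24 hours.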